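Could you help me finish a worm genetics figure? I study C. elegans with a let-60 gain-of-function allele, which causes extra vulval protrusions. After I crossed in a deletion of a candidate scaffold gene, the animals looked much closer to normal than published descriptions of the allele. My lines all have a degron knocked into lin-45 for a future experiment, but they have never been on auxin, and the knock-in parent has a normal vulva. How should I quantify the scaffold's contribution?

First find out how much rescue the lin-45 knock-in provides by itself. LIN-45 acts directly downstream of LET-60, and a degron can reduce a protein roughly tenfold with neither auxin nor TIR1 present. What remains might build a normal vulva yet be too little to produce extra ones. Neither a healthy parent nor a common knock-in rules that out.

Begin by scoring tagged let-60 animals with the scaffold intact, and cross the tag out of your double mutant. Then fill in the panel so that you have wild type, each single mutant and the double, all with both versions of lin-45. Compare protein in stage-matched larvae using an antibody that recognizes native LIN-45, remembering that whole-worm blots can miss changes in a few cells.

For each lin-45 version, the scaffold deletion's effect is the fraction of normal double mutants minus the fraction of normal let-60 single mutants. Estimate error from independently grown populations.

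Credit the deletion for whatever rescue survives removing the tag. If both changes are needed, say so. Many tags prove harmless, and these crosses will show whether yours is.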